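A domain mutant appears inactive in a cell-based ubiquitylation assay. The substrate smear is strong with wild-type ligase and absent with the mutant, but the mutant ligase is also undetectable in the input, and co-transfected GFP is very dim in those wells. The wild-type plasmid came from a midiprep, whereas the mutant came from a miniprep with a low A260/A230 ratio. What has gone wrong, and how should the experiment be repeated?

Most likely the mutant wells transfected poorly because of the miniprep DNA, so this experiment says nothing yet about activity. The dim GFP is the clue: an inactive or unstable ligase should leave it unaffected. A low A260/A230 suggests carryover of guanidine salts or other contaminants, and minipreps often also contain endotoxin or less plasmid than the absorbance implies.

For the repeat:

- Prepare both plasmids side by side with the same endotoxin-free midiprep kit. Aim for an A260/A280 of about 1.8 to 1.9 and an A260/A230 of at least 2.0.
- Quantify with a fluorescent dye, check on a gel that the DNA is mostly supercoiled, and sequence the whole mutant plasmid to exclude a frameshift or damaged promoter.
- Use one master mix of substrate, ubiquitin and GFP plasmids, then add wild type, mutant or empty vector, keeping total DNA constant. Include a known catalytically dead ligase if available.
- Try two or three mutant doses so that you can compare at matched protein levels, and check GFP at 24 hours before harvesting.
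- If the substrate is degraded, add 10 µM MG132 for the last four hours. Lyse under denaturing conditions with 10 to 20 mM N-ethylmaleimide to preserve the chains, and blot inputs for ligase, substrate and GFP.

To confirm the cause, include a well of GFP plus the old miniprep. Dim GFP there, but not with the new prep, implicates the DNA.

If GFP recovers but the mutant is still missing, it may be unstable or insoluble, or have lost the antibody epitope. Check the pellet, test whether MG132 restores it, and blot for a tag. A misfolded mutant is best replaced with a clean domain deletion or a subtler surface substitution. If GFP stays dim with clean DNA, look for cell death and lower the dose.

Only call the mutant inactive once the smear is absent with ligase and substrate levels comparable to those in the wild-type wells. If it is a point mutant in a recognition domain, delete just that domain, keeping the linkers, before calling the domain essential, since a damaged domain can impair a ligase that works without it.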